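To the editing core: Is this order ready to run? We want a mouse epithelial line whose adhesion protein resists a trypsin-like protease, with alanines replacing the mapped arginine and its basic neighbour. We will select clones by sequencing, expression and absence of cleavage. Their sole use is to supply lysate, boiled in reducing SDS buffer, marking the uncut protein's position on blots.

Your checks show that a protein is present without showing that it works, and such checks can pass a molecule that fails at a more demanding task. That matters when a conclusion depends on function. In mice, this kind of double substitution can leave expression, localization and dimerization normal yet mimic a null. For a rescue experiment, we would change only the mapped arginine to glutamine and compare against both substrate and protease knockouts.

Your protein, however, will be denatured before use. It may well be useless for adhesion, but an inactive full-length chain marks the position just as well. We will make both substitutions and screen the clones as you propose.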